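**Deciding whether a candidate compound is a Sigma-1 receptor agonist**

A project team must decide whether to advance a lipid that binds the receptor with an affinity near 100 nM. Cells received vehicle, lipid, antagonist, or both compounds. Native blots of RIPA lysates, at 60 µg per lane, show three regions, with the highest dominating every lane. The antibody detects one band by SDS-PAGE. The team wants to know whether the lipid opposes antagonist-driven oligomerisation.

A quick analysis could wrongly dismiss the lipid by counting the highest region as oligomer. That region is probably background, because specificity on denaturing gels need not carry over to native ones. As a matter of arithmetic, background equal to the total specific signal makes a true fall from 60% to 20% look like a fall from 80% to 60%.

**Establish which signal is receptor.**

1. Run knockout and wild-type lysates together under native conditions. Reject any region that persists in the knockout. Every later conclusion depends on this.
2. Compare roughly 25 and 60 µg per lane. Expect less top signal with less lysate, but do not take fading as proof. Keep the high load only if the regions stay distinct.
3. Expose intact cells to 2 µM BD-1047 for three hours, and check that signal moves from the lowest region to the middle.
4. If these controls agree, measure middle oligomers (O) and lower protomers (P), which may include dimers. Calculate O/(O+P) and P/(O+P) within each lane, omitting the top. Do not normalise to a separate denaturing blot, where antibody reactivity may differ.

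**Then assess the lipid.**

5. Find a low antagonist dose that still stabilises oligomers, starting near 0.05 µM BD-1047.
6. Titrate the lipid against that dose, with PRE-084 as a positive control. It may need a 100- to 1,000-fold excess, or 5 to 50 µM.
7. Compare the combination with antagonist alone across independent repeats. An agonist should lower the oligomer fraction. The lipid alone may show little effect, because untreated receptor is already mostly protomer in RIPA containing 0.1% SDS.

Confirm agonism functionally before advancing the compound, since high lipid doses can disturb membranes and these fractions reflect only what survives extraction. The band assignments have limited supporting evidence, so repeat the knockout comparison whenever the cells, antibody or buffer change.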